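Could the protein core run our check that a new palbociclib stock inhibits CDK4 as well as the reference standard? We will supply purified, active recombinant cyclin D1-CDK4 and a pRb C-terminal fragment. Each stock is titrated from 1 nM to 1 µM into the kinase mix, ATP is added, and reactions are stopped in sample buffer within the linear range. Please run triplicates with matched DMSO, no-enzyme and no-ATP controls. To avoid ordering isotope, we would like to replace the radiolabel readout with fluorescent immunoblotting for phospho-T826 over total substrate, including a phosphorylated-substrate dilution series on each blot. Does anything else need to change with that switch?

Radiolabel counts phosphate added anywhere on the pRb fragment, whereas the antibody reports one residue. The sites on pRb are not interchangeable, because kinases favour different ones and modify them at different rates. T826, however, is a well-established cyclin D1-CDK4 target and lies within the usual C-terminal substrate fragments. Palbociclib acts at the kinase's ATP pocket, so it should suppress phosphorylation there along with the other sites. Even if the single-site readout shifted the apparent IC50 somewhat, both stocks would experience the same shift.

In cells, other kinases and phosphatases could uncouple T826 from CDK4 activity, but this mixture contains purified enzyme and substrate. Forms of CDK4 also differ in drug sensitivity, notably when bound to p27, and apparent potency depends on ATP concentration. Neither separates the two stocks here, since both are titrated into the same kinase mix and compared directly, with DMSO matched. The range of 1 nM to 1 µM should bracket the inhibition expected for palbociclib under ordinary assay conditions.

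An antibody signal is also not automatically proportional to product in the way that incorporated counts are. It can saturate, vary between membranes or include binding to unphosphorylated protein. The phosphorylated-substrate dilution series on each blot establishes the usable range and provides a common scale across blots. The no-enzyme and no-ATP lanes reveal background recognition, while the total-substrate signal corrects for loading and transfer. Strong signal in the DMSO reactions above those blanks will itself show that the fragment and antibody work together, so a separate pilot would add little.

Finally, one site could approach completion sooner than total incorporation does. The reactions are specified to stop within the linear range, though, and graded inhibition curves read against the same reference would still expose a materially weaker stock. Triplicates will show how small a difference can be resolved.

Nothing else needs to change. The core can run the comparison with the phospho-T826 immunoblot and the controls already listed.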